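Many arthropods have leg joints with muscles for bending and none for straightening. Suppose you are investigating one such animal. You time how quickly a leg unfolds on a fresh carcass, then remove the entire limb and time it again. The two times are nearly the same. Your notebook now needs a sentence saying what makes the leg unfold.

You may write that extension is passive and does not need pressure from the trunk. You cannot yet write "elastic." Think of a closed, water-filled tube that pushes back when folded. A leg whose basal segment, the coxa, narrows enough to retain hemolymph can behave that way. If you see such a narrowing, treat local pressure as the likely, still untested, explanation.

So give the fluid a way out. Working in buffered saline, trim away the coxa and repeat the same bend. If an instant return now takes seconds, suspect hydraulics. Then reduce the leg to one joint between two open half-segments. A pressure-driven joint should remain flexed, while an elastic one should pop open. If yours opens, cut its ventral membrane, avoiding the dorsal hinge, to see whether that is the spring.

Do this afresh for each species, since the supporting observations are few. And do not convert the slowdown into a percentage of force. For that, and to rule out tissue damage, you need torque measured across angles with pressure controlled.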